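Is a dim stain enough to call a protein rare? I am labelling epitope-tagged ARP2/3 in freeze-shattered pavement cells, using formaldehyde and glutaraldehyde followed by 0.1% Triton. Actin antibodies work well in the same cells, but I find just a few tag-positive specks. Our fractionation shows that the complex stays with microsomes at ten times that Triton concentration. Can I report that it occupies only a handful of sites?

You might be reporting only the leftovers. Despite its stability in microsomes, ARP2/3 can escape during detergent treatment when aldehydes are its only anchor.

Repeat with the crosslinker MBS, freshly diluted into amine-free, thiol-free buffer at pH 6.9 with 0.05% Triton. Use 400 µM for 20 minutes before any aldehyde, followed by 200 µM alongside 2% formaldehyde and 0.5% glutaraldehyde for an hour. Your usual Triton step can then stay. Swapping in saponin is not a demonstrated cure. The loss has not been quantified, so image samples lacking MBS alongside, with untagged controls.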